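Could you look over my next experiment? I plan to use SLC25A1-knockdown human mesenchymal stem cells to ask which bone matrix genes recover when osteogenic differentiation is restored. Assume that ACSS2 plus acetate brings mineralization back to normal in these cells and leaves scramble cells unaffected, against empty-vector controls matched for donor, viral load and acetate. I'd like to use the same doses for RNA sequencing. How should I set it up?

Keep your treatment. The worry with ACSS2 plus acetate comes from SLC25A1-knockdown human airway basal cells, where it further suppresses ciliated differentiation and SLC13A5 with citrate is the metabolic rescue to use. On your premise, it restores the differentiation you care about without harming matched controls, and that justifies it whatever the mechanism.

Prepare scramble and knockdown cells from each donor with ACSS2 or empty vector, holding virus and acetate at your chosen doses. Harvest RNA from all four groups together, stain sister wells for mineral, and go ahead with the sequencing.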